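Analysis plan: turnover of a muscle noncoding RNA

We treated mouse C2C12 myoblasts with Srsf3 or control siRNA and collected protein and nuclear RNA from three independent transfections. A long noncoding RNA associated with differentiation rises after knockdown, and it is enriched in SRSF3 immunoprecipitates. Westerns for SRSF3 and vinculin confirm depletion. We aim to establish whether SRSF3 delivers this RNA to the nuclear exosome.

The first analysis will ask whether the depleted myoblasts retain their decay machinery. In HeLa cells, silencing SRSF3 also reduces the exosome adaptor NEXT, comprising RBM7, ZCCHC8 and MTR4. Such a loss could raise our RNA whether or not SRSF3 binds it. That evidence comes from HeLa westerns, so we must check myoblasts ourselves.

We will probe all lysates for the three NEXT proteins, RRP40, SRSF3 and vinculin, quantifying against serially diluted control lysate. Transcript measurements will not substitute, because MTR4 protein can decline despite normal mRNA. We will also measure a promoter upstream transcript cleared by NEXT, adding an RRP40 knockdown as its positive control.

If the proteins and control substrate hold steady, we will consider this indirect route unlikely. If NEXT falls or cannot be measured, we will report, once a chase confirms slower decay, that SRSF3 promotes turnover directly or indirectly. We will then mutate the binding sites and follow nuclear and cytoplasmic RNA in undepleted myoblasts, since export may also change.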